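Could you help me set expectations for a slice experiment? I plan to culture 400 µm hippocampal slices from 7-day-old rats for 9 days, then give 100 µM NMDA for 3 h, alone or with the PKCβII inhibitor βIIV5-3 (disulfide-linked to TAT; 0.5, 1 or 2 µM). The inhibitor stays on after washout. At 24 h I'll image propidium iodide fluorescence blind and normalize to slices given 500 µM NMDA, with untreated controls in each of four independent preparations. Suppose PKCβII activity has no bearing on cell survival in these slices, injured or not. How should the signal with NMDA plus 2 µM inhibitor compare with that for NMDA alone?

The two signals should be about the same. NMDA at 100 µM for 3 h should give strong propidium iodide uptake in the pyramidal layers, especially CA1, and inhibiting a kinase that has no bearing on survival should neither add to that injury nor reduce it.

What could undo this is damage from the peptide itself. TAT is strongly cationic, and cell-penetrating conjugates can disturb membranes, which would let propidium iodide in and look like worsened excitotoxicity. For that to matter, 2 µM would have to kill enough cells within a day to stand out against a substantial NMDA lesion. Membrane damage from TAT carrying a short cargo is generally a concern at roughly tens of micromolar, whereas your doses lie in the usual, well-tolerated working range. Cells within a slice are also less directly exposed than those in a monolayer, and the reducing cytosol cleaves the disulfide, so the conjugate does not persist intact inside them. Leaving it on after washout is unlikely to close that gap.

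The straightforward expectation therefore holds. NMDA plus 2 µM inhibitor should reach about the same percentage of the 500 µM reference as NMDA alone, with both well above untreated slices. Across your four preparations, expect the ratio of the two to scatter around 1, with no consistent trend from 0.5 to 2 µM.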